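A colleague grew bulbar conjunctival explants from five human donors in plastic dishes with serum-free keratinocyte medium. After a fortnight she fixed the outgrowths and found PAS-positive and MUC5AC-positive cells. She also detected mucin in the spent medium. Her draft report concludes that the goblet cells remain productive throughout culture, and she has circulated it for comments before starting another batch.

The conclusion goes beyond these observations. Cells can keep staining and releasing mucin after MUC5AC mRNA has disappeared and little full-size protein is left. Mucin carried over from the donor could account for both findings. The next batch needs a time course anchored to uncultured cells, because much of the decline happens in week one.

1. On day 0, isolate some of each donor's epithelium with dispase and freeze RNA and protein. Collect sister outgrowths on days 7 and 14, leaving out the explants.

2. Quantify MUC5AC by RT-qPCR against stable references such as CYC1, ATP5B, RPL13A and TOP1. Calculate ΔCq as target Cq minus mean reference Cq. At efficiencies near 100%, the fraction retained is 2^−(culture ΔCq − day-0 ΔCq). A negative counts only when the references and day-0 target amplify.

3. Run UEA-1 enzyme-linked lectin assays on lysate and supernatant separately, with matched collection intervals, and divide by total cell protein. Compare days 7 and 14. Avoid relying on the secreted-to-stored ratio, which can be high while both fall. UEA-1 is not specific for MUC5AC.

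4. Separate reduced lysates on a 3–8% Tris-acetate gel and blot for MUC5AC. Quantify the smear at roughly 500 kDa and above per microgram loaded. Bands at 100–200 kDa can linger, as can MUC2 and MUC6 proteins, so none can substitute.

5. Keep staining as support. Count round and elongated positive cells separately, and add CK13 and MUC1. Elongated cells with these squamous markers may be losing goblet identity, though this is unproven.

Passing requires quantifiable transcript and clear full-size protein, with both of these, storage and secretion sustained through week two and checked against day 0. Stained cultures lacking transcript fail, which is likely under her conditions. The evidence is limited, so she should derive acceptable declines from sister cultures and minimum levels from pilot donors. These bulk assays cannot distinguish shutdown from overgrowth, or predict stimulated secretion or recovery after grafting.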